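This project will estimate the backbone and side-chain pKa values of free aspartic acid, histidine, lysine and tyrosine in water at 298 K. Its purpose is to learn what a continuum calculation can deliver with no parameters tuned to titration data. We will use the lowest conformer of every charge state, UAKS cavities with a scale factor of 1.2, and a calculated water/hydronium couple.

Reported values will come from D-PCM with explicit escaped-charge compensation. Conventional IEF-PCM carries a mean upward bias of about two pKa units in this design, which would pass directly into our untuned estimates. D-PCM sheds most of it only when the compensation is active, so any final energy job lacking `ICOMP=4` will be rerun.

Geometry optimization will use IEF-PCM/`6-31+G*`. Final energies, including those of water and hydronium, will be Gaussian 09 M06-2X/`6-311++G**` single points under `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, reading in `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. We exclude ωB97X-D because it leaves compensated D-PCM less accurate than IEF-PCM, and `6-311++G(2df,2pd)` because it generally adds error.

For each site, we will divide the free energy of proton transfer to water by RT ln 10 and subtract 1.74. We anticipate errors near two units overall and greater ones for side chains, with tyrosine's remaining overestimated. We will therefore tabulate side chains separately and apply the same fixed protocol to all four compounds.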